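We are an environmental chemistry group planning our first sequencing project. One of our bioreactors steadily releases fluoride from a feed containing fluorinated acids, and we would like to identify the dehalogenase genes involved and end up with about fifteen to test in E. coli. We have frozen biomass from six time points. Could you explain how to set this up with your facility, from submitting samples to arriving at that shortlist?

I would use shotgun metagenomics on all six time points, assemble the genes, and rank candidates against your fluoride release data. A 16S survey would not identify the enzymes.

- Start by sending us your feed composition, fluoride measurements and sample storage history. The acids matter most, since known hydrolytic defluorinases act mainly on fluoroacetate and similar lightly fluorinated compounds. A perfluorinated feed would make the search much more exploratory.
- Ship about 0.5 g of wet pellet per time point on dry ice, keeping a backup. Alternatively, extract with a bead-beating soil kit and send roughly 500 ng of DNA, measured fluorometrically, plus an extraction blank. Confirm amounts with us before shipping.
- Request paired 150-base Illumina reads at 10 to 20 Gb per sample. Adding long reads for the most active sample helps if related strains or plasmids fragment the assembly.
- Include assembly, genome binning and annotation in the quote. The search should cover both fluoroacetate dehalogenases and haloacid dehalogenases, and retain unbinned contigs because these genes are often on plasmids.
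- Shortlist complete genes with intact catalytic residues, favoring those that are abundant or track the fluoride release rate. I would choose about ten strong candidates and five diverse ones, avoiding near duplicates, because sequence similarity alone predicts defluorination poorly.
- If haloacid dehalogenase hits outnumber your slots, ask us to also score them with a random forest classifier trained on assayed defluorinators and nondefluorinators. It should use full-length sequences, since residues outside the active site, notably the C-terminus, affect specificity. Neither clade nor simulated halide-pocket compactness reliably separates the two groups. Scores are provisional and apply only to this family, mainly with fluoroacetate, so have us check predictions on held-out sequence clusters, and favor diversity if they are poor.

Order the fifteen as full-length, codon-optimized genes in a His-tagged pET vector, and express them in BL21(DE3) overnight at 18 °C with about 0.2 mM IPTG. Test lysates on each feed acid separately, alongside a known defluorinase, empty vector and substrate-only blanks. Chloroacetate is a useful check that an enzyme is active at all.

While the reactor is running, flash-freeze some fresh biomass for RNA, ideally before and after a feed pulse. If steady fluoride release makes the time points uninformative, or no convincing homologs appear, the genes induced by the feed will be your best leads.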